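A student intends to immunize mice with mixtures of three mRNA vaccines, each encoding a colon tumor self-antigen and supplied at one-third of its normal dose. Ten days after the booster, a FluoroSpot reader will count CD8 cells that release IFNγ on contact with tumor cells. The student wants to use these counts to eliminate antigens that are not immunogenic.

Compare days 10 and 30 after the booster before letting an early count eliminate anything.

**Question 1. Why might the planned date mislead?**

Anti-tumor CD8 responses can need weeks to develop, and a reduced dose can leave them initially undetectable. This is known for Lcn2 carried by VSV-IFNβ in C57BL/6 mice, with liver tumor cells as targets. For mRNA and a colon tumor, it is grounds for checking, without assuming the same time course.

**Question 2. How should the comparison be arranged?**

Give one candidate by itself at the one-third dose, and give other mice an equal amount of irrelevant mRNA in the same formulation. Allocate both groups to the two dates in advance. At each harvest, count responses to candidate peptides and tumor cells, subtract unstimulated counts, and compare with that day's controls.

**Question 3. What rule should govern the screen?**

A tumor-cell response clearly above control on day 10 justifies early sampling for that candidate. Without that evidence, the student should decide near day 30 and eliminate an antigen only after it also fails alone at full dose.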